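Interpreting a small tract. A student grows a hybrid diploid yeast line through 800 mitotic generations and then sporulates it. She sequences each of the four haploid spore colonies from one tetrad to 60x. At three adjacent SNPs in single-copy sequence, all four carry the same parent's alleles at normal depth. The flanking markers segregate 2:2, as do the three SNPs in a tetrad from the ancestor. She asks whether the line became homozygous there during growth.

The usual reading takes such a run as lost heterozygosity, which can mislead when the calls come from diploid DNA. There, shared read errors can hide an allele at neighboring sites, so tracts under ten SNPs need independent confirmation.

These genotypes, however, come from four haploids, and no diploid call is involved. Retained heterozygosity would give 2:2 segregation, or occasionally 3:1, whereas she sees 4:0. She should therefore score the tract as usual, consistent with mitotic gene conversion. Its outermost SNPs give the minimum length, and the flanking markers give the maximum.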